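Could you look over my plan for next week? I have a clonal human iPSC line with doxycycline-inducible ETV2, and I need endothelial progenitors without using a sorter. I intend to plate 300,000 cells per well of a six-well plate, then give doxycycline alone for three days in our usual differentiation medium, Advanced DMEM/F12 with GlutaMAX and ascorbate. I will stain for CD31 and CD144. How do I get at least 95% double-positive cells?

Change the medium first. Advanced DMEM/F12 can leave most cells unconverted when ETV2 is the only driver. It contains insulin, which lowers purity, although that is not the whole explanation. Use plain DMEM/F12 without serum, growth factors, ITS or standard B-27. Cell numbers fall in this medium, so you also need a much denser start.

1. Plate about 2 million single cells per Matrigel-coated well in mTeSR with 10 µM Y-27632.
2. After 24 hours, confirm near confluence, rinse, and add plain DMEM/F12 with 1 µg/mL doxycycline.
3. Renew that medium on each of the next two days.
4. Harvest with Accutase at 72 hours, count and stain.

Expect cobblestone morphology and over 95% double-positive cells, but fewer cells than you plated. Colony-like aggregates suggest unconverted cells and should send you back to the medium label and starting confluence.

These conditions have been checked in few lines. Try 1, 2 and 3 million cells per well over three independent runs before relying on your clone.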